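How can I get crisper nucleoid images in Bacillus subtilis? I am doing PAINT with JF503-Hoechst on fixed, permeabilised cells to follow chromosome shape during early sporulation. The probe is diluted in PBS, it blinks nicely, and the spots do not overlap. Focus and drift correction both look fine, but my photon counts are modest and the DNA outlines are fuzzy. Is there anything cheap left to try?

Try freshly made 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, setting pH 8.0 once everything is dissolved. People choose PBS because PAINT needs no chemical switching and thiols can darken dyes. However, this probe shines brighter in that mixture, with little change in binding time, and localisation error can fall by around a third.

That expectation rests on fixed E. coli, so test your Bacillus. Image identical cells at identical settings in each buffer, washing three times between them. Compare unmerged photon counts, nearest-neighbour precision and event lengths.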